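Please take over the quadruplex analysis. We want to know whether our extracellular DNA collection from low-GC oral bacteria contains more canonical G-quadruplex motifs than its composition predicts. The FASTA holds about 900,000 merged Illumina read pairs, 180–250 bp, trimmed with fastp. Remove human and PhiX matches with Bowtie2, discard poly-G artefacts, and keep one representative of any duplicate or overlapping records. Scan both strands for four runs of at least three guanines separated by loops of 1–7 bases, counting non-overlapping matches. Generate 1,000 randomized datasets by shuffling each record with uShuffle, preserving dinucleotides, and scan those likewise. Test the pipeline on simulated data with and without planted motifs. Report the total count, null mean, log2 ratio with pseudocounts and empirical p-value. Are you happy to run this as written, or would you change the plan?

Let's follow a motif from the sequencer to the final count. G-rich fragments can be underrepresented during library preparation, while two-colour instruments can invent guanine runs when the signal goes dark. Invented runs would matter greatly against a low-GC background, but merging and poly-G removal address them. A typical motif, with short runs interrupted by loops, should survive a homopolymer filter. Library losses cannot be undone here, so our answer describes the sequenced collection.

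Next we ask whether the motif belongs there and how often it gets counted. Human DNA is comparatively rich in these motifs, but Bowtie2 should remove most of it at these lengths. A bacterial locus sequenced fifty times would contribute fifty linked observations against independently shuffled copies, exaggerating significance. Keeping one representative of overlapping records closes that route. Some motifs are cut by read ends, but the shuffled records have identical lengths and face the same restriction.

Do we have enough left to count? We start with roughly 190 million bases, and at 35 to 40 percent GC, a rough expectation is tens to hundreds of matches. Removing overlaps could reduce that considerably if only a few genomes dominate. However, the reported null mean will expose sparse counts, the pseudocount keeps the ratio finite, and the empirical test remains usable. Pooling also avoids taking ratios for individual reads, nearly all of which contain nothing.

Finally, we consider what shuffling preserves. Each record keeps its base composition and its GG and CC counts, so neither species differences in GC nor simple guanine pairing should masquerade as enrichment. Codon structure and GGG frequency are not preserved, which would matter for a claim about selection or folding. Our question is only whether composition predicts the count, and both sides are scanned identically.

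I would run this as written. I am fairly confident that the main risks of false enrichment are covered, and the planted simulations should reveal counting errors.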